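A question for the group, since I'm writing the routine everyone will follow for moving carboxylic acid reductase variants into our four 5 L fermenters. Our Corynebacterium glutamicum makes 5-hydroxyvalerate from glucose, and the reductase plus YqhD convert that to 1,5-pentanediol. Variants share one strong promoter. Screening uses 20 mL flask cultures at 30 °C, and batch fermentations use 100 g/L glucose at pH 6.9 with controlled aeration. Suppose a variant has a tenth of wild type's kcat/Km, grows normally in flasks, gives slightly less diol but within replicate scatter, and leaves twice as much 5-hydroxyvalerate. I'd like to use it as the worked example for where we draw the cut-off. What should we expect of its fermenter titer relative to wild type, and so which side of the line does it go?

My first instinct is that a tenfold weaker enzyme will fall behind on 100 g/L glucose, but I should see whether that fits the flasks. If kcat/Km set the rate at equal enzyme levels, a tenth of the efficiency acting on twice the substrate would give a fifth of the flux. I have nearly equal diol. So the loss may lie mostly in Km with the enzyme near saturation, the shared promoter may yield unequal amounts of active enzyme, or precursor, ATP or NADPH supply may set the pace.

Could the flask endpoint hide a slow enzyme that caught up late? Possibly, and the doubled acid suggests some lost capacity. But if total pathway output is similar, the extra acid equals the missing diol, which is within scatter. Doubling a small remainder costs little.

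Would the fermenter expose the weakness? It processes more glucose, but with more cells, each bringing its own reductase. What matters is flux per cell, and I see no reason for that to rise anywhere near tenfold. Meanwhile, the glucose is about 555 mM, so even an assumed 5% molar accumulation as acid gives 28 mM, against typical reductase Km values of millimolar to tens of millimolar for short hydroxy acids. I don't know the intracellular concentration, but accumulation should soften a Km defect. A large kcat defect remains a risk.

That leaves out the cost of activity. Each diol takes two NADPH and two ATP equivalents from the acid and passes through a reactive aldehyde. Under a strong promoter with plentiful acid, wild type could burden cells more, so the slower variant might even win, though these flasks don't show that.

With moderate confidence, I expect a titer close to wild type's. I would put this variant on the advance side, and draw the cut-off at a diol loss clearly beyond replicate scatter, regardless of kcat/Km.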